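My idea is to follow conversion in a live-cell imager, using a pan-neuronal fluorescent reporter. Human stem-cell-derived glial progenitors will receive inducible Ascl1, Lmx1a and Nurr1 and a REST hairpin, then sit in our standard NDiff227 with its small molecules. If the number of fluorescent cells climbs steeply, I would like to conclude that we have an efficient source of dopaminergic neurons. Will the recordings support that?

Counting neurons is the usual test, but it misses subtype, whatever the instrument. My curves could look excellent with only a few percent of neurons expressing tyrosine hydroxylase (TH). Cocktail-free B27/Neurobasal gives similar totals and roughly ten times that fraction or more.

I need both changes: Neurobasal with vitamin-A-free B27 from day 3, and no CHIR99021, SMAD inhibitors or valproate. Doxycycline, LM22A4, GDNF, NT3 and dibutyryl-cAMP all belong in the recipe. I will image that beside our standard medium, fix on day 14, and base my claim on TH and TAU counts.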